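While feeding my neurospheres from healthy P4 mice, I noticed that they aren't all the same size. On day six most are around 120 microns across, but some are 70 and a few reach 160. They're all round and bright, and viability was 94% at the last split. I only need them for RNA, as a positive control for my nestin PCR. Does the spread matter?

No, that spread is normal for day six and won't matter for a nestin positive control. Spheres start growing at different times and often merge, and round, bright ones from a culture with 94% viability should give you plenty of nestin RNA.

I'd harvest today or tomorrow, before the largest pass about 200 microns and develop dark centers. Pool all sizes, spin at about 200 g for five minutes, remove the medium, and lyse directly in TRIzol or your kit's buffer, pipetting until no clumps remain. There's no need to dissociate them first. Treat with DNase, include a no-RT control, and freeze the cDNA in small aliquots so that one prep covers many runs.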